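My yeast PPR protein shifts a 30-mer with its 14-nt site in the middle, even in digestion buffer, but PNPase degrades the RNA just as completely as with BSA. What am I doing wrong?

My best bet is the 3′ tail. A centred site leaves 8 nt, which can be enough for PNPase to engage and then push the protein off. Some PPR proteins do stall it, so check by digesting your 30-mer alongside a 5′-labelled RNA ending 0 to 1 nt after the site, with a 3′ hydroxyl.

Prebind with protein well above the Kd, titrate PNPase in tenfold steps downward, and sample from 1 to 30 minutes at 25 °C. Score full-length survival against a lane with protein but no enzyme, expecting no shorter band and perhaps only partial protection. The BSA control and a similar nonbinding RNA should still be degraded. To map the boundary, try yeast Dis3 on a separate RNA with a roughly 12 nt tail.

If protection still fails, confirm that the new RNA shifts and check the off-rate with an unlabelled RNA chase. Gel caging can make short-lived complexes look stable. If the complex disappears within a minute, lower the salt or switch to RNase footprinting.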